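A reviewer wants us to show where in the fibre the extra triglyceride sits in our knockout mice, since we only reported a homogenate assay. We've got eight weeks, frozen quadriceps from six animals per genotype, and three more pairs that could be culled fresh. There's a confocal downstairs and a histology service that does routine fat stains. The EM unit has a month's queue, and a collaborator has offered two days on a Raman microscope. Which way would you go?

I'd use the confocal on your frozen quadriceps, with BODIPY 493/503 for droplets and laminin for fibre boundaries. That gives you subsarcolemmal versus interior lipid at six animals per genotype.

1. In week one, check for ice damage and pilot the stain. Cut 10 µm transverse sections from the same quadriceps region, fix promptly in 4% paraformaldehyde for 10 to 15 minutes, and avoid solvents and Triton.
2. In weeks two and three, stain both genotypes together. Use a far-red secondary for laminin, then BODIPY at about 1 µg/ml for 30 minutes. Mount in aqueous medium and image within about a day, as droplet counts can fall after that. Type fibres on serial sections, since a fibre type shift could explain the extra triglyceride.
3. Image about 50 fibres per mouse, blind, with a 63× oil objective and fixed settings. Measure droplet number, size and area fraction in the outer 2 µm and the core, with the mouse as your replicate. Include overview scans, because the extra fat could be in adipocytes.

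Book EM now as insurance. If the pilot shows ice damage, cull the three pairs, freezing one leg in chilled isopentane and fixing small pieces of the other in glutaraldehyde. EM is also better if the reviewer wants mitochondrial contacts.

Routine staining would serve for the adipocyte overview. It usually means Oil Red O, which I wouldn't rely on for location within fibres, since it can miss droplets and may make lipid look more peripheral than it is. I'd save Raman for questions about lipid composition.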